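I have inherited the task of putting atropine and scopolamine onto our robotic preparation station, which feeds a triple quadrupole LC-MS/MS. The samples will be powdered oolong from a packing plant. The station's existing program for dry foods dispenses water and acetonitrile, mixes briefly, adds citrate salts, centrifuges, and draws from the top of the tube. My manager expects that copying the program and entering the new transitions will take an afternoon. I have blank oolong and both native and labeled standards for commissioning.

The line I need to edit is the water dispense. A robot faces the same chemistry as a person with a pipette: near pH 5, over 99% of each alkaloid carries a charge. Given an aqueous bottom layer, much of it will probably sit below the needle. A triple quadrupole cannot detect what never reaches the vial, so copying the program risks a substantial loss of signal.

My draft program will run as follows.

1. Dose labeled standards onto 2.5 g of dry oolong, with the water channel off.
2. Dispense 20 mL of acetonitrile, vortex for 60 seconds, and extend the shaking to 30 minutes.
3. Deliver about 1.6 g of the 4:1:1:0.5 blend of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate.
4. Vortex for 60 seconds, then centrifuge for five minutes at roughly 3,600 × g.
5. Transfer 6 mL onto 900 mg of magnesium sulfate and 150 mg of primary secondary amine, mix, and centrifuge.
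6. Blow down 5 mL with nitrogen at 40 °C, reconstitute in 250 µL of methanol, and filter for injection.

Dry extraction has only modest support, and I can't assume its advantage in oolong. The commissioning rack will therefore hold tubes with the water channel on and off, with acetonitrile unchanged. For each setting, I'll divide the raw area of a spike added before extraction by that of an equivalent spike added afterward to get true recovery. Dividing the latter by a matching solvent standard will expose suppression. I must export areas directly, because the software's internal standard ratios would conceal losses. The channel stays off unless those areas argue otherwise.

Before handover, I'll establish quantification limits on this instrument. I'll also extract a contaminated reference tea both on the robot and in acidified aqueous methanol, since surface spikes may flatter the program.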